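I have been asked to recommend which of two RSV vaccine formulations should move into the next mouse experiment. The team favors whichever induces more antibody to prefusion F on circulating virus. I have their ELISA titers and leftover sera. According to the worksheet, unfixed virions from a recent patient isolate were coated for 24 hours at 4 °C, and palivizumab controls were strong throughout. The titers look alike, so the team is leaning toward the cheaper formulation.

Before I call this a tie, I need to know that the plates displayed prefusion F. Many clinical isolates are less stable refrigerated than at 20 °C, and a sensitive one can lose much of that signal in a day. Palivizumab binds both conformations, so its strong signal cannot reassure me. The assay may have hidden an advantage for either formulation.

First I will test fresh aliquots of the same isolate at 4 °C and 20 °C. I want readings at baseline, two hours, 12 hours and the full 24 hours used originally, with any cold purification time counted. A clean early reading would not clear the longer coat.

At every point, I will probe triplicate wells with prefusion-specific AM22 and matching triplicates with palivizumab. Calling the background-corrected signals P and T, I will calculate:

Retention = [P/(P + T)] / [P/(P + T) at baseline].

That tells me how well the starting state is preserved. It is not the true prefusion fraction, and I cannot use it to correct the old titers.

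If the refrigerated wells stay near baseline, the existing comparison can stand. Otherwise, I will rerun both groups under whichever condition retains most while giving adequate total signal. My first choice is one to two hours in PBS at a controlled 20 °C, followed by blocking and immediate use, with no ice or refrigeration. Time costs prefusion F even at 20 °C, so a sealed overnight coat there would need to be as short as practical and stay near baseline. Every repeat plate gets both control antibodies. If we add neutralization assays, I will titrate infectivity separately, because AM22 binding does not establish it.

Evidence for this conformational loss is narrow and concerns suspended virus, and my coating conditions are unproven, so I will let the pilot decide. Today I will tell the team that the formulation choice should wait for it.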